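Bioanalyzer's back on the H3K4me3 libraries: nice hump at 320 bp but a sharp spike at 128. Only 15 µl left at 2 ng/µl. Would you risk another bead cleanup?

Yes, I would. The 128 bp spike is almost certainly adapter dimer, which clusters more efficiently than your library. You have 30 ng at roughly 9.5 nM, so even losing half leaves about 4 to 5 nM in 15 µl, enough for most submissions.

First check the dimer's share by molarity in the Bioanalyzer region table. Below about 0.5%, I'd leave it alone. If the libraries are indexed and going on the same run, consider pooling by the molarity of the 320 bp peak and cleaning the pool, which usually gives better recovery. Otherwise, for each library:

1. Bring the volume to 50 µl with 10 mM Tris, pH 8, so that small pipetting errors barely affect the ratio.
2. Add 45 µl of well-mixed, room-temperature AMPure XP beads (0.9x) and leave for 5 minutes. Use 40 µl (0.8x) if the spike dominates, accepting a little more loss.
3. Clear on the magnet and save the supernatant, so you can recover the DNA if binding fails.
4. Wash twice with 200 µl of fresh 80% ethanol, remove the last drops and dry for about 2 minutes, without letting the pellet crack.
5. Elute in 17 µl of Tris for 5 minutes and collect 15 µl.
6. Use 1 µl each for Qubit and another trace.

If the yield falls below your facility's minimum, do three or four PCR cycles with P5/P7 primers and clean again. Only amplify once the dimer is gone, because it amplifies preferentially. If a small spike persists, another 0.9x cleanup on the pool or some extra sequencing is safer than gel extraction with this little DNA.

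For the next prep, dilute the adapter further to match the low ChIP input.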